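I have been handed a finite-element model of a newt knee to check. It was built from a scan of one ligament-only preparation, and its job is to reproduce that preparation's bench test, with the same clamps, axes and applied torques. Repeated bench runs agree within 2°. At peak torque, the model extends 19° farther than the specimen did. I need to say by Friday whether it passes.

Could the bench range be too narrow a standard? It could if I were judging a living newt's stride, because other individuals under natural loads can exceed what a few cadavers showed. But this model predicts the very specimen we tested, mounted and loaded identically. The measurement is therefore exactly the right target, and I can make the ordinary comparison. A 19° error against 2° repeatability fails. I will return the model and suggest checking its ligament stiffnesses and slack lengths.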